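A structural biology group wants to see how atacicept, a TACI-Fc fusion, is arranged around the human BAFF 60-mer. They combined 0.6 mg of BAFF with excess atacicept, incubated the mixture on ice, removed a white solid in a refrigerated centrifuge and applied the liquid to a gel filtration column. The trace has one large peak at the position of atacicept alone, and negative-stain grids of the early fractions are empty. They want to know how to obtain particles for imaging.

Such a trace arises because a column reports only on what was loaded. BAFF 60-mer with excess atacicept can precipitate almost completely on ice, so a cold spin removes the complex and leaves free receptor. The procedure follows from tracking the ligand.

First, total BAFF equals BAFF in the supernatant plus BAFF in the pellet. If the liquid has none, the white solid is the sample.

Second, a two-armed receptor and a sixty-subunit ligand suggest a permanent network, but such a network should persist on warming. Chill an aliquot and return it to room temperature. This precipitate normally clears, releasing intact, coated particles.

Third, a reversible precipitation that leaves spare receptor in solution is itself a purification. That gives these steps.

1. Put both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl.
2. Supply 2.5 receptor dimers per BAFF subunit. Since moles equal mass divided by molecular weight, receptor mass = BAFF mass × 2.5 × (dimer molecular weight / subunit molecular weight). Thus 0.6 mg needs about 6.3 mg, in a total of 200 µl.
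3. Leave the mixture on ice for an hour and spin briefly at 4°C.
4. **Keep the pellet and dissolve it in the same buffer at room temperature.** Check the supernatant for BAFF before discarding it.
5. Because cold brings the precipitate back, do any clarifying spin at room temperature, and have the column, buffer and collector there too. Run a 24 ml Superdex 200 Increase at 0.6 ml/min and collect the early peak.
6. Confirm both proteins by SDS-PAGE, dilute unchilled fractions to about 20 µg/ml and stain with 2% uranyl formate.

Finally, aggregates also elute near the void, so images must decide. Expect coated particles about 340 Å across, against 220 Å for a BAFF-only control. The mechanism and yield are unknown, so follow your own recovery on a gel.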